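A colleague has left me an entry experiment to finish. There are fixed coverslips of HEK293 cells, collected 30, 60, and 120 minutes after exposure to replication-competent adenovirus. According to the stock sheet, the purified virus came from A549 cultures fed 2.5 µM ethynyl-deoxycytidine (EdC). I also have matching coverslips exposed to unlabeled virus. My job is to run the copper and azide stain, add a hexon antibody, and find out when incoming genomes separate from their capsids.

Seeing EdC and HEK293 on the same page makes me check where the labeling took place. Trouble arises when adenoviral DNA is copied in HEK293 or HER911 cells, because it picks up too little EdC to be useful. A stock from either line would have called for vinyl-deoxyuridine, followed by an intercalating acridine orange–tetrazine.

This stock acquired its label in A549 cells, which incorporate EdC into viral DNA well. The analog was already a covalent part of the genomes before they met the HEK293 cells, and those cells do not have to activate or incorporate anything for me to see it. The existing plan is sound.

So I will immunostain hexon and carry out the normal copper-catalyzed azide reaction. The coverslips with unlabeled virus will go through the same solutions and set my detection threshold. At each time point I will count genome spots per cell and record how many lie apart from hexon. I will describe these as detected genomes, since I have no reason to assume every particle carries label.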